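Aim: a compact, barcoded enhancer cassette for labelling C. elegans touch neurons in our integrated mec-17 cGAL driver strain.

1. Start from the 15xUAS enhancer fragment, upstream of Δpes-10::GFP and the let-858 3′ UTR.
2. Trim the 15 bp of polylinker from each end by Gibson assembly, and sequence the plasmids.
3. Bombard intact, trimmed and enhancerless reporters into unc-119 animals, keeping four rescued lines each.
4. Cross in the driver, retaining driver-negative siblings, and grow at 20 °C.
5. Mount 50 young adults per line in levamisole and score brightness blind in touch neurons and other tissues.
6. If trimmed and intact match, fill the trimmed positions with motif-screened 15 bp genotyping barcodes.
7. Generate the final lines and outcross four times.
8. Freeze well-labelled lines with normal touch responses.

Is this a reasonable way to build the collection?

The polylinker is supposed to be inert, so I will start by asking whether it does anything. It could contain an accidental binding site or set a useful distance between the UAS repeats and the minimal promoter. Comparing intact and trimmed reporters tests that directly. Gibson assembly and bacterial propagation could lose repeats, but sequencing the plasmids should catch this.

The barcodes deserve more thought, because tolerating a deletion does not prove that any replacement will be harmless. New sequence could recruit a repressor or drive expression elsewhere. Here, however, the inserts are short, motif-screened and restore the original spacing, while all fifteen Gal4 sites remain. The final lines are also selected for good labelling, so an unlucky barcode would probably cost a line without compromising the collection.

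Bombardment brings variation in copy number and insertion site, and the unc-119 rescue sequence carries neuronal regulatory elements that could act on Δpes-10. Enhancerless reporters and driver-negative siblings should expose that background, while four lines per construct help distinguish insertion effects from cassette effects. The same controls cover stray expression associated with the backbone or let-858 UTR, and show how much gut fluorescence to expect.

Levamisole contracts muscle and would spoil a touch assay on mounted animals, but here it serves for imaging, and behaviour is assessed later in the final lines. Brief exposure should not appreciably change accumulated GFP. Growth at 20 °C also suits cGAL, whose DNA-binding domain works well at ordinary worm temperatures. Finally, strong driver or GFP expression could burden touch neurons, and bombardment could introduce mutations. Outcrossing and requiring normal touch responses address those risks well enough for a labelling tool.

I would build the collection as planned. I am fairly confident that the remaining risk is an occasional dim or misexpressing line, which the existing selection should remove before freezing.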